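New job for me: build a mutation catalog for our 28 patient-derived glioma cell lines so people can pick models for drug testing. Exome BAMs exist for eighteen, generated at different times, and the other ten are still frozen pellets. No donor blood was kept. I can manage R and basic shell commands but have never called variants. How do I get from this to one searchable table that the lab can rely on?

I'd sequence the ten pellets, run all 28 lines through one tumor-only pipeline, and build the table around known glioma drivers, since without normals you can't reliably separate somatic from rare inherited variants.

- Extract DNA from the pellets and order paired-end exomes at about 100×, ideally with the kit used for most existing samples. STR profile current stocks of all 28 and record passage numbers.
- Meanwhile, find each BAM's capture kit and convert it to FASTQ with samtools collate and fastq, so everything can be realigned to GRCh38. Remove mouse reads from any lines passaged as xenografts.
- Run nf-core/sarek on a cluster with Mutect2, the gnomAD germline resource, the public GATK panel of normals and VEP. Start with one line whose mutations you know, then fix the pipeline and database versions.
- Annotate normalized variants with current gnomAD exome and genome frequencies, plus a population panel matching the donors' ancestry if available. Bundled resources can be old and miss even common inherited alleles.
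- Keep protein-altering and splice variants with PASS status, at least 20 reads, five supporting reads, an allele fraction of 5% or more, and frequency below 0.001 or missing in every source. Missing doesn't prove rare, so check unfamiliar variants shared by several lines. Review rejected hotspots, because real mutations in pure lines can be flagged as germline.
- Run CNVkit separately for each capture kit to find EGFR amplification and CDKN2A or PTEN deletion.
- Combine the results in R, with one row per line and alteration, giving gene, protein change, allele fraction, depth, driver evidence and passage. Share a filterable Excel file with a summary of key genes by line, marking poorly covered genes as "not assessed" so nobody assumes they are wild type.

TERT promoter mutations, MGMT methylation and EGFRvIII generally need separate assays. Confirm any deciding mutation in the current culture before drug testing, especially IDH1, which is often lost in culture.

If you have no cluster, ask a core to run the pipeline. If the old exomes are poor and people only need known targets, running one cancer panel on all 28 is simpler.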